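A tube of green cells sorted from adult Pitx3-eGFP mouse midbrain is supposed to hold dopamine neurons. Yet the reporter also marks neurons with little dopamine machinery, and isolation enriches them, so pooled RNA understates dopamine transcripts. A sorter collects whatever carries the label, and pooling hides the mixture.

**Exercise.**

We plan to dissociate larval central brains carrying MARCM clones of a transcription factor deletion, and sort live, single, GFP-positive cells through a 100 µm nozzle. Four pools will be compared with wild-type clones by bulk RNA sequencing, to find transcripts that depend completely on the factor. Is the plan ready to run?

**Solution.** As in the midbrain, one reporter controls entry to the pool, so any unintended cells that express it will contribute their RNA. Here those would be green cells with a working gene. They would supply target transcripts, making complete dependence look partial. Whether sorting enriches them too is unknown.

The plan needs changing, because central brain neuroblasts can heritably turn off intact tub-GAL80, labeling lineages that remain heterozygous. These cells differ from the targets in genotype, so a cell-type marker won't remove them. Place a ubiquitous, GAL4-independent red marker distal to the FRT on the GAL80 arm, and collect green cells that have lost red. Count background clones in intact brains of unshocked siblings, and stain a sorted aliquot for the factor, which should be absent cell by cell.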